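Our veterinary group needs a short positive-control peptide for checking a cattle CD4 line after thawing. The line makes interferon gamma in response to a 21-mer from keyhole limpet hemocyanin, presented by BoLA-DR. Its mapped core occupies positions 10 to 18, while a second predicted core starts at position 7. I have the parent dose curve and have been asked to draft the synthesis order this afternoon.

Position 6 is my starting point, leaving four native residues ahead of the core. Beginning at 8 would neatly delete the second core's first anchor, but it would also discard flanking residues that can be worth severalfold in potency. Glycine padding would be only a partial substitute, and nothing yet shows that the second core interferes. This precaution comes from limited mouse evidence, so I'll compare starts at 6, 7 and 8 with the parent, keeping everything else identical. Any replacement must repeatedly match its EC50 and plateau.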